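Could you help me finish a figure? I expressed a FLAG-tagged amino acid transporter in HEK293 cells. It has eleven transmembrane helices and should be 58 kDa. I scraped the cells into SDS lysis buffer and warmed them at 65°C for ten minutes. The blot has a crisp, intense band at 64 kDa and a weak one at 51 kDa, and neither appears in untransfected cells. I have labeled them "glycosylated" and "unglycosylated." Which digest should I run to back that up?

Hold off on the digest, because both labels may be wrong. Transmembrane helices bind SDS unusually, so your 51 kDa band could be the monomer with its glycans attached. Direct SDS lysis with heat, even at 65°C, can also convert most of such a protein into an irreversible aggregate. This can be a crisp band only about 25% above the monomer, just where you expect a glycoform. It would be missing from untransfected cells too.

Split one batch of cells and proceed as follows. Step 4 matters most.

1. Freeze-thaw half with protease inhibitors. Collect the membranes at 100,000 g for 30 minutes at 4°C.
2. Solubilize them overnight at 4°C in buffered saline containing 1% dodecyl maltoside and inhibitors. Repeat the spin and save the supernatant.
3. Add reducing SDS sample buffer and leave it overnight at room temperature. Do not heat it.
4. Prepare the other half your original way and load the two side by side. If 64 kDa gains while 51 kDa loses in the heated lane, the upper band is probably aggregate. Use these lanes to set the size cutoff for your transporter.
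5. Confirm by holding mild extract at 37°C and sampling from 0 to 2.5 hours. Aggregates should build up.
6. Now digest with Endo H and PNGase F, using mild extract denatured at 37°C. Include a tube without enzyme, since the incubation can itself cause aggregation. Aggregates can carry glycans, so a shift alone cannot identify the monomer.
7. Verify the candidate full-length band with antibodies to both ends or mass spectrometry, and compare with endogenous protein if available. A smaller band seen mainly from one end may be a cleavage product.

The evidence for this behavior is narrow, so let your own lanes decide. The comparison changes detergent and temperature together and will not reveal what an aggregate contains. If 64 kDa survives gentle preparation unchanged, it may be a real modified form. Meanwhile, mark both bands as putative and give the extraction conditions in the legend.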